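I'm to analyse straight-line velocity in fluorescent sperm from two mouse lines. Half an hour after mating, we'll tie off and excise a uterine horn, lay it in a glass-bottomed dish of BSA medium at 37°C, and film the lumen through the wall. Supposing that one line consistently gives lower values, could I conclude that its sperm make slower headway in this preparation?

Ejaculated cells, glass and a reliance on albumin make a familiar combination. A blocker that suits one kind of cell can fail with another, leaving tethered cells to pass as slow ones. On slides, most fresh ejaculated mouse sperm stick by the head despite BSA, so a stickier line could look like a slower one.

But that requires sperm to touch the glass. Ours will be sealed inside the horn, with tissue between them and the dish. Any contact with the lining is part of the passage that we want to measure.

So yes, I could conclude that they progress more slowly there, though not why. I'll use the ordinary uncoated dish, track as usual, and compare the lines with each male as one replicate.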